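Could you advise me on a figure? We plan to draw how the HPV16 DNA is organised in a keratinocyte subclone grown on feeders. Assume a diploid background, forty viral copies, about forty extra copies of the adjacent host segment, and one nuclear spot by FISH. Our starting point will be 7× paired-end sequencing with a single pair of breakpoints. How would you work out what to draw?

You would be reconstructing an object from its boundaries. That favours structures with many boundaries, since a long uniform stretch can hold a great deal of material and still have only two ends.

In your cells, an array alternating virus and host supplies junction reads from every repeat. A virus-only tandem array supplies host junctions from its ends alone, which probably explains how it can slip through at 7×. You might draw forty alternating units, making that array too long and leaving another out altogether.

Neither the single spot nor the agreement in copy number turns your breakpoint pair into proof of one array. Look at the molecules before drawing. Comb the DNA, counterstain it, and hybridise viral and flanking probes in two colours. Score around a hundred virus-positive fibers, taking care to keep those with no host signal. Count the spots on alternating fibers. For continuous viral tracks, convert length with your calibration, typically 2 kb/µm, and divide by 7.9 kb.

Fiber proportions won't give you copy proportions, so blot DNA from the same passage with a viral probe. Check for episomes with a non-cutter, then use a single cutter and measure the junction bands' share of the total signal. Forty times that share should be near your highest alternating counts. Draw that many units at the mapped site, and show any virus-only array separately, without a chromosomal address.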